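Antibody staining is meant to show whether a patient's cells contain the copper pump ATP7A. But I read that the pump is visible mainly when gathered in the Golgi compartment. Spread through the cell, a normal amount can look like none, and it takes a Western blot to find it.

I also read about timing spinally injured rats on a rotating rod. Staying on takes willingness as well as ability, and many rats simply don't try. Giving them zero seconds understates their recovery. Both tests attach a second condition to the thing being measured, and report failure of either as the same blank.

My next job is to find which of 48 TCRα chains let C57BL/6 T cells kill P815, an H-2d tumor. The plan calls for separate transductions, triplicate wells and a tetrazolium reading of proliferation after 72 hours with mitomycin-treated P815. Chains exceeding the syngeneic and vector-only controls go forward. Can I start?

My plan has a second condition too: cells must multiply before I credit them with killing. Killing corresponds to the pump's presence or the rat's ability, and division to Golgi concentration or willingness. T cells can do the first without measurably doing the second, probably because tumors costimulate poorly. I could throw away about half my useful chains.

So I'll add a parallel screen against H-2d splenocytes from DBA/2 mice, with C57BL/6 splenocytes as controls. After 25 µg/mL mitomycin C for 45 minutes at 37°C and three washes, I'll plate 300,000 with 100,000 responders. Any chain passing either screen advances.

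Unlike the blot, this second test is still indirect, and splenocytes may display antigens that P815 lacks. The decision therefore rests on 24 hours with untreated fluorescent tumor at 2:1, followed by propidium iodide. I'll keep chains that kill significantly above control T cells and spare syngeneic EL4.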